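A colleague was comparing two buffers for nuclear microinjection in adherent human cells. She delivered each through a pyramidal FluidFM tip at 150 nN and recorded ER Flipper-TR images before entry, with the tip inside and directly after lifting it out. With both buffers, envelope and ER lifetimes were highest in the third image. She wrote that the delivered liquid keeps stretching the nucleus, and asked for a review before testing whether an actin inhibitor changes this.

The late increase cannot yet be assigned to the liquid. Pulling out a pyramid appears to stress the cell again, lifting envelope and ER lifetimes even without injection. Repeat the procedure with no delivery, and subtract each cell's last in-contact lifetime from its first after withdrawal. Compare that difference with untouched cells and cells kept indented equally long, since the evidence for this effect is limited. For the inhibitor experiment, switch to sharpened cylinders. They avoid the extra rise and load more locally, exposing actin effects that pyramids can conceal.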